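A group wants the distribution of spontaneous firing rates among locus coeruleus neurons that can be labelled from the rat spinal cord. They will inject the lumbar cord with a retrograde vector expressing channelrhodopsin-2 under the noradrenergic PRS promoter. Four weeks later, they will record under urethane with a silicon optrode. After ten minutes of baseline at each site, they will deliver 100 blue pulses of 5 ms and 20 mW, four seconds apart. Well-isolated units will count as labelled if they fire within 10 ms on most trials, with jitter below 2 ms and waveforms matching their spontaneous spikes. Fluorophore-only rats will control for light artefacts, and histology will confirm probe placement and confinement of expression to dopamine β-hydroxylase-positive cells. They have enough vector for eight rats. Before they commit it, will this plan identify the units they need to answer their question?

A distribution of firing rates is trustworthy only if a labelled neuron's chance of being accepted does not depend on how fast it fires. Incomplete retrograde uptake is no objection, because the question concerns neurons that can be labelled. Four weeks is a reasonable expression time, and the controls address light artefacts and expression in the wrong cells. Heating should be slight at such a low duty cycle, four seconds allows recovery from autoinhibition, and each baseline precedes its stimulation.

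The waveform rule is more troublesome, because it requires spontaneous spikes for comparison. A neuron firing at 1 Hz supplies 600 in ten minutes, which is ample. One firing at 0.01 Hz supplies six, probably too few to form a cluster, and a silent neuron supplies none. Such a cell could answer every pulse and still be rejected. Locus coeruleus neurons are generally described as tonically active, but extracellular recording usually finds them by that activity, so the description cannot guarantee that this projection lacks silent members under urethane.

The timing rule could deepen the same bias. These neurons have slow membranes and a potassium current that delays firing from hyperpolarized potentials. Strong photocurrent overcomes this, but with modest expression, a quiet cell may fire late or fail to reach threshold during a 5 ms pulse, although laboratories report mixed results on whether brief pulses miss many cells. The accepted units would then be correctly identified, yet their distribution would lack its lower end and overstate the typical rate. Neither histology nor the fluorophore controls would reveal the omission.

The plan should therefore identify active labelled neurons, but it cannot be relied on for the whole distribution. The exclusion of silent cells is certain, although their number is unknown. The group should proceed with two amendments. They should sort baseline and evoked spikes together, retaining well-isolated units seen only during stimulation as having zero observed baseline spikes. They should also inject two rats first and add longer pulses to check for slow responders, settling the acceptance window before committing the other six.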